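With about a fifth of its nucleotide supply sulfur-modified, a wireframe DNA particle resists serum enzymes better than an unmodified one. Raise the share to half and its main strand can still be made, but folding fails and protection suffers, possibly through weaker pairing.

Water-attracting chains grown on hydrogel implants behave comparably. A very short layer can prevent scarring, yet a thick, perfectly wetting one can provoke more than a bare implant, probably because it is rough. Both treatments defeat their purpose when carried too far.

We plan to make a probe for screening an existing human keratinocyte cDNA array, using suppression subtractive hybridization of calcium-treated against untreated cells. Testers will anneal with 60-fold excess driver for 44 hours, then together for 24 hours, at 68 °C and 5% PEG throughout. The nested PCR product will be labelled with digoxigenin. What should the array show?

The plan maximizes an intermediate virtue, thorough subtraction, and that can sacrifice the final function just as perfect wetting does. The long incubation is our thick coating, and a usable probe is the function. Here the reason is known: annealing uses up the single strands from which hybrids with both adapters must later form. With little or nothing to amplify and label, the array will probably be blank, falsely suggesting that none of its genes responds.

Moderation is the cure for the particles and implants, but here we can compensate downstream. First hybridizations longer than about 18 hours need a boost in the second. After pooling, without reheating to denature, bring PEG to 15% with one quarter volume of 55% stock. Incubate for 24 hours, and confirm PCR product before labelling.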